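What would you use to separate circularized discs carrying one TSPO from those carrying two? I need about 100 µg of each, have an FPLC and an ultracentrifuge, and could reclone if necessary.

I'd reclone with two different affinity tags and make each population separately. One extra 18 kDa TSPO, partly offset by displaced lipid, changes the disc too little for reliable gel filtration.

1. Prepare Twin-Strep and FLAG versions of TSPO. Avoid relying on His, which many circularized scaffolds retain.
2. For single copies, assemble about 0.3 mg of Strep-TSPO at one per ten discs (twenty scaffolds), then capture on Strep-Tactin XT and elute with 50 mM biotin. With random loading, about 95% of occupied discs carry one.
3. For two copies, start with about 1 mg of each version, at one TSPO per two or three discs. Purify on Strep-Tactin XT, then anti-FLAG, eluting with 0.1 to 0.2 mg/mL FLAG peptide. Random loading gives roughly 80% pairs, with the remainder carrying more.
4. Polish both on Superdex 200 Increase, and check TSPO per scaffold against purified standards on a gel. Confirm by native MS or photobleaching, since self-association skews these statistics.

Pilot at one-tenth scale, and scale up severalfold if you need 100 µg of TSPO itself rather than discs.

Two copies may sit antiparallel, so if orientation matters, try a tandem fusion with a topology-preserving linker. To avoid cloning, try a shallow ion exchange gradient. A 5 to 20% sucrose gradient is a last resort, likely to give only enrichment.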